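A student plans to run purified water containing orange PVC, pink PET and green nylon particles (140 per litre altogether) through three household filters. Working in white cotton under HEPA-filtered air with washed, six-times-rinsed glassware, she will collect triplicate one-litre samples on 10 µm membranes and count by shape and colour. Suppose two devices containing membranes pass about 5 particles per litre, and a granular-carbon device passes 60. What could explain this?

The particles are colour-coded, which makes these counts hard to fake. Stray microplastic from air, clothing or glassware could make a filter look worse than it is, but here it would have to match orange PVC, pink PET or green nylon in both colour and shape. With white cotton, filtered air and well-rinsed glass, very little will. All three devices also share the same handling, so the membrane samples put any common background at no more than about 5 particles per litre, far short of the gap of 55.

The difference is best explained by how the devices capture particles. A membrane sieves out anything larger than its pores, and these devices remove about 96% of the spike. The few particles that emerge may have slipped past seals or through imperfections. Granular carbon mainly adsorbs dissolved substances, and water flows through comparatively wide gaps and channels between its grains. Some particles lodge or stick, but many follow the flow, giving about 57% removal. The fine physical barrier gives the membrane devices their advantage.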